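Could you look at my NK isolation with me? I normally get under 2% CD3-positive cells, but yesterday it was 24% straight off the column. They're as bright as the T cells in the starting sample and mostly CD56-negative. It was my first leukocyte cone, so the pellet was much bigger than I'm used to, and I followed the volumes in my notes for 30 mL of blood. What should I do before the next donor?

You most likely had too many cells for the reagents, and possibly the column, so real T cells slipped through. A cone often yields around a billion PBMCs, versus 30 to 60 million from 30 mL of blood.

1. Wash out platelets with one or two spins at 200 g for 10 minutes.
2. Count the PBMCs, take what you need assuming roughly 5% NK yield, and freeze the rest.
3. Scale cocktail, beads and buffer to that count.
4. Check column capacity. An LS holds about 100 million labelled cells, and negative selection labels most PBMCs, so split accordingly and filter out clumps.
5. Check purity immediately. If CD3 remains high, pass the cells over a fresh column. Improvement points to overloading; otherwise, relabel with fresh cocktail and beads and repeat.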